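Ten bases of supposedly neutral sequence are enough to hold an overlooked motif that suppresses RNA splicing. When such an insert is the control in a splicing reporter, true suppressors merely match it and are scored as inactive, while harmless inserts seem to enhance splicing.

Freshly crushed rock misleads in a similar way. It serves as the starting value when weathering products are extracted, yet can release more than weathered rock does, probably from newly broken surfaces. The chemistry differs, but each baseline contains an unrecognized dose of the outcome.

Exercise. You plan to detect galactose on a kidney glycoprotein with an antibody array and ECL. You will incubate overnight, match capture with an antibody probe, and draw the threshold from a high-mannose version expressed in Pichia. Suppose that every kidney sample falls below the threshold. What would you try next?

Solution. The kidney samples correspond to the candidate inserts, and the Pichia version to the control whose neutrality was assumed. If it attracts ECL, the threshold is too high, and reporting "no galactose" could be wrong. Adding more lectin might simply brighten both.

Lacking a lectin's textbook ligand does not make a glycoform negative. Yeast protein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, and can outdo galactosylated protein with the first two. Not every lab finds this, so begin by comparing your control with buffer-only spots.

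Splicing researchers average several unrelated controls, but here you can remove the ligand from the sample itself. Digest kidney protein with β1-4-galactosidase, include a mock digest, verify removal and recheck capture. Redraw the threshold three standard deviations above the digested mean. True positives should exceed it before digestion and drop afterwards.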